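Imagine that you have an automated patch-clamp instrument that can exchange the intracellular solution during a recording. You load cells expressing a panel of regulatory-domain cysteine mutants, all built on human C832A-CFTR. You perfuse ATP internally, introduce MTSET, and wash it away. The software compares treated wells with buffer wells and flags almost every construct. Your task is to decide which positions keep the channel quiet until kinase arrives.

Put MTSET-treated C832A on every plate, and judge your hits against those wells. Buffer wells reveal drift, but they cannot reveal what the reagent does to the background. This parent still contains native cysteines. Expect internal MTSET to double or triple its current before or after PKA, and expect the pre-PKA increase to persist. A whole plate can therefore light up without one introduced cysteine mattering.

Give all constructs three minutes or more in 1 mM ATP, then 50 µM MTSET to a plateau, an ATP-containing wash, and 75 nM PKA. Subtract leak. Divide the washed current by the starting current, and require that number to be significantly above the parent's. Real responders tend toward ten- to twentyfold. Because small baselines are noisy, also report washed current as a fraction of the final PKA current.

Would MTSES make a good counterscreen? No, because even 50 µM wipes out much of the parent's current for good.

The evidence comes from limited excised-patch work, and laboratories do not all agree. Try both reagents on a parent-only pilot plate.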